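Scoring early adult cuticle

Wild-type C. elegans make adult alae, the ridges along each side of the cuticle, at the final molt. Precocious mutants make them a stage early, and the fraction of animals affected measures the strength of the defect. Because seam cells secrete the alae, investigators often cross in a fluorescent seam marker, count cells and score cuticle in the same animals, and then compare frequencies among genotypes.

Measure penetrance in the unmarked mutant first, and test each reporter against that baseline. Integrated multicopy reporters can suppress the very defect being scored. In lin-42 nulls, scm::gfp removes nearly all precocious alae and mlt-10::gfp removes most, whereas elt-5::his-24::mCherry leaves them largely intact. All three are hypodermal, so expression pattern is no guide. Normal seam counts and a healthy marked wild type do not exclude interference.

Hatch marked and unmarked mutants onto plentiful food at low density, and stage both by a validated landmark. Under DIC optics, record absent, partial and complete alae. Apply Fisher's exact test to the fraction with any alae and to the fraction with complete alae. About 20 animals per genotype expose gross suppression, while estimating a fraction near 50% within ten points takes about 100.

If the reporter shifts either fraction, replace it or use it only for cell counts. The evidence is limited to alae in one null allele, so use this comparison to find out whether other mutants or single-copy reporters are affected.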